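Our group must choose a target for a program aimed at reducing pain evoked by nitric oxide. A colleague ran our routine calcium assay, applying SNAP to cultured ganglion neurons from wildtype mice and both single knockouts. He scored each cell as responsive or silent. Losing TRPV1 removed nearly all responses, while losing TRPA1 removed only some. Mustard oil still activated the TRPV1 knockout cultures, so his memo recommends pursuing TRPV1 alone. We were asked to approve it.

The memo should wait for a comparison with acute blockade. It assumes that a knockout loses only the deleted channel's responses. Yet neurons lacking TRPV1 can also lose almost all their TRPA1-mediated SNAP responses, most of which a TRPV1 inhibitor would leave standing. Concentrated mustard oil is too strong a stimulus to establish normal TRPA1 sensitivity. We request the following work.

1. Rescore five-minute SNAP applications. Plot a histogram of fold changes and place the threshold at the first trough beyond the background peak. Divide fast from slow onsets near one minute, checking the actual latencies.

2. Identify each component in wildtype neurons. Start 1 µM BCTC for TRPV1, or 100 µM AP-18 for TRPA1, three minutes before SNAP.

3. Pilot every genotype, reporting amplitude alongside percentage responding. Obtaining k responders at rate p requires about k/p cells. In TRPV1 knockouts, expect roughly one slow responder per hundred, about the double knockout background, so more imaging may add nothing.

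4. Set deletion beside blockade. This is the deciding comparison. If BCTC removes fast responses but spares slow ones that the knockout lacks, suspect impaired TRPA1.

5. Attempt restoration by activating PKA and PLC with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Include untreated cells of the same genotype, and expect only partial recovery.

6. Confirm that sensitized double knockouts stay at background for slow responses and still respond to ATP.

The collapse has little independent support, and other laboratories' results are mixed, so we must verify it in our strain and cultures. It should not be assumed for other agonists, since lidocaine and hemin still activate many TRPV1 knockout neurons, or for sensitized tissue. In sensitized animals, reducing this pain may require removing both channels' contributions. Both targets should stay under consideration.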